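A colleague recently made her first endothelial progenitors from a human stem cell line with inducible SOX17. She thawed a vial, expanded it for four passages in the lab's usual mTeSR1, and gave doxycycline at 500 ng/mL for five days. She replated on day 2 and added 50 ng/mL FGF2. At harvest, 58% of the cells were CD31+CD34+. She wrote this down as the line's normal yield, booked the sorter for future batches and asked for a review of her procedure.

Her induction is sound, but she should revisit the four passages before it. The maintenance medium influences how fully cells respond to SOX17 and FGF2. Growth in albumin-free E8 can bring purity to roughly nine cells in ten, which may make sorting unnecessary. Raising FGF2 is a poor substitute, since its effect flattens at about 25 ng/mL. Her next attempt should go as follows.

1. Thaw with Y-27632 overnight. The cells may recover in mTeSR1 first.
2. Transfer them to E8 and passage them several times before banking or converting. This is the important change. Three passages is a sensible first choice, although nobody has defined a minimum. Keep one culture in mTeSR1 as a reference.
3. On day 0, give both cultures Advanced DMEM/F12 with GlutaMAX, ascorbic acid and at least 500 ng/mL doxycycline. Maintain induction for at least four to five days.
4. On day 2, dissociate and reseed at lower density, since conversion can be poor without this step.
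5. Supply 25–50 ng/mL FGF2 from day 2 to harvest. Neither VEGF nor EGF replaces it.
6. On days 5–8, co-stain for CD31 and CD34 and measure VE-cadherin, sampling both cultures on the same days. Choose the harvest day from these readings. CD31 is essential because the other two markers also appear on incompletely converted cells. Include wells without doxycycline and wells without FGF2.
7. For longer culture, move to EGM-2 with SB431542. Expect CD34 to decline while CD31 and VE-cadherin remain. Check function by acetylated LDL uptake, tube formation and ICAM1 induction by TNF-α.

The reference culture matters because the E8 advantage is known from only one embryonic line, and its size may vary with line and timing. Albumin is a possible explanation but remains unproven. She should see her own paired result before deciding that this line needs sorting.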